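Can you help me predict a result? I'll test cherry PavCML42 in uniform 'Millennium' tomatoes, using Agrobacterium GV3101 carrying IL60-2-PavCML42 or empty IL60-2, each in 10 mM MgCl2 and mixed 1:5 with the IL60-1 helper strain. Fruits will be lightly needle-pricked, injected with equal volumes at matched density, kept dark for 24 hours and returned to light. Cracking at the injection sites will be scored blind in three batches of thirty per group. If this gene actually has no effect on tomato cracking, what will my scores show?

If PavCML42 has no effect, any cracking has to come from the fruit itself and from the treatment. Pricking makes a weak point in the skin, the injected liquid raises local pressure, and Agrobacterium and the vector may provoke a tissue response. Some fruits may therefore split, particularly at the sites you are scoring.

Could that injury look like an effect of the gene? It would have to be greater in the PavCML42 group, and your design gives no reason for that. Both groups receive the same wound, volume, buffer, bacterial density, helper strain and dark period, on uniform fruit, and blind scoring keeps expectation out of the counts. Injection damage sets the background for both groups equally.

The level of that background depends on ripeness, humidity and your technique, so I can't predict it, and it may move between batches with both groups moving together. Chance will also separate the counts a little. As a rough illustration, if the background were 20%, you would expect about six cracked fruits in each thirty, and differences of three or four fruits between groups within a batch would be unremarkable.

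Your scores should show about the same frequency and severity of cracking with IL60-2-PavCML42 as with empty IL60-2, with no difference beyond sampling variation across the ninety fruits per group.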